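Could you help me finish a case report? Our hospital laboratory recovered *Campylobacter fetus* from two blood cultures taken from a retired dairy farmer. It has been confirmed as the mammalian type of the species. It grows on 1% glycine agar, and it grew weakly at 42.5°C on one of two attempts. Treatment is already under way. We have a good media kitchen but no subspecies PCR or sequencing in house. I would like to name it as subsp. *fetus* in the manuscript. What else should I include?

Naming it now would put a subspecies in print that your tests have not established. Subsp. *fetus* is much the likelier in human blood, but *venerealis* tolerates glycine concentrations as high as 1.1%, so your plate admits both. Growth at 42.5°C varies too much to decide the matter. The missing observation is whether the isolate grows **beyond 1.1%**.

1. Ask your kitchen for blood agar containing 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine. For 500 mL batches, with blood counted in that volume, they should weigh out 0, 5.0, 5.5, 6.0, 6.5 and 7.5 g. Accuracy matters, as half a gram separates the deciding plates.
2. Obtain genetically identified controls for *fetus*, classical *venerealis* and *venerealis* biovar intermedius. The breakpoint rests on limited evidence, and these increments are a practical suggestion, so both need checking on your agar.
3. Seed paired plates at each strength from McFarland 1 suspensions of the isolate and controls. Hold them under microaerobic conditions at 36–37°C for around 72 hours.
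4. Read the controls first. Proceed only if every one grows on the zero plate and none except *fetus* grows above 1.1%. Then note the strongest concentration on which your isolate definitely grows.
5. Run H2S in cysteine medium and selenite reduction.
6. With growth above 1.1% and two positive reactions, write "presumptive subsp. *fetus*." Without such growth, two positives point to intermedius and two negatives to classical *venerealis*. Repeat or refer anything marginal or discordant.
7. Have a reference center confirm either *venerealis* result. ISCfe1 indicates that subspecies, within which *tcyB* is retained by intermedius and deleted in classical strains. Genome phylogeny settles the rare exceptions. For publication, I would seek genetic typing whatever you find.

Give all the tested concentrations in your methods. If you submit before doing this, describe the organism as "*C. fetus*, subspecies undetermined; *venerealis* not excluded."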